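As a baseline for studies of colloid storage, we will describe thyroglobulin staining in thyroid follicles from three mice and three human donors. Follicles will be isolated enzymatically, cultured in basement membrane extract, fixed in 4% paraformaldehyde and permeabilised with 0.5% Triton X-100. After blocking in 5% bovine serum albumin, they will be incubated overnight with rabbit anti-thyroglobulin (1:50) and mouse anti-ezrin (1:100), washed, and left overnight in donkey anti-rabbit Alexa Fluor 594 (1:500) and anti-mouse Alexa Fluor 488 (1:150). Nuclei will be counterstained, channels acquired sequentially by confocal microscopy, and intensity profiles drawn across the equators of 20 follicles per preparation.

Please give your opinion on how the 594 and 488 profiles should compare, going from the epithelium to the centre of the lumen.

Thyroid follicles retain their polarity in basement membrane extract, with the apical surface facing a closed lumen. Ezrin links actin to the membrane of the apical microvilli, whereas thyroglobulin passes through the secretory pathway and accumulates as the main protein of the colloid. The two stains should therefore mark the lining and the contents respectively.

One might wonder whether fixed, protein-rich colloid would simply trap antibodies. To change the interpretation, that background would have to rival the specific signal. Thyroglobulin is present at roughly 100 mg/ml or more in mature colloid, so specific sites are extremely plentiful, and blocking and washing reduce weak binding. General stickiness would also put both colours in the same places, and would not produce a thin ring of one enclosing the other. It may lift the baselines, but is unlikely to alter this comparison.

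Moving inwards, the 488 signal should be low across the cell bodies, peak sharply at the apical border and fall to near background in the lumen. The 594 signal should be weak to moderate in the cytoplasm, rise steeply just inside the ezrin peak and remain elevated into the lumen, though dense colloid may stain more brightly at its edge, where antibody access is easiest. In both species, a full equatorial profile should show two narrow ezrin peaks bracketing a broad region of thyroglobulin staining.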